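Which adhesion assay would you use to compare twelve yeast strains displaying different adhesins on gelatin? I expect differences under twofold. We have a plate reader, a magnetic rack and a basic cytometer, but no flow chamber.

I'd use gelatin-coated magnetic beads and count the unbound cells on your cytometer. Measuring depletion avoids the bead washes whose variability can swamp a difference under twofold.

1. Couple gelatin to tosyl-activated beads following the manufacturer's instructions, then block with BSA. Make one batch for the whole study, plus BSA-only beads, since some adhesins bind BSA well.
2. Grow and induce all twelve strains and an empty-vector control together, and handle them identically. Even one spin with gentle resuspension can activate a force-sensitive adhesin such as Als5p, which could reorder close strains. Yours may not respond, so first compare unspun cells with cells spun and resuspended in their own medium, in a ten-minute assay. If they match, wash as usual. If any differ, grow all strains in buffered medium and assay them unspun, using that medium and ten minutes in the steps below.
3. Start with about a million cells in 200 µL of PBS with 0.1% BSA. In a pilot, titrate from one to ten beads per cell, and choose a ratio where your best binder is about 60 to 70% captured.
4. Rotate each strain for 30 minutes at room temperature with gelatin beads, BSA beads or no beads, in duplicate.
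5. Put the tubes on the magnet for two minutes and sample at a fixed depth. Stagger them to keep the timing equal, since yeast settle quickly.
6. Count a fixed volume, or add counting beads if your cytometer doesn't measure volume. Calculate the fraction lost relative to the no-bead tube, then compare gelatin with BSA.

Run every strain on at least four days from fresh cultures, in a different order each time, and analyze the daily means with day as a block. If the adhesins share a tag, stain the same cultures so you can distinguish better binding from higher display.

Check each strain under the microscope first, because clumps count as single events and one bead can pull down a whole aggregate. A few millimolar EDTA disperses Flo1-type flocs, provided your adhesins don't need calcium to bind.

If bead cost or tube numbers become a problem, gelatin-coated 96-well plates with crystal violet will sort strong binders from weak, though close strains may swap places. To settle a close pair, label them with different dyes, compete them for beads in one tube, and repeat with the dyes swapped.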